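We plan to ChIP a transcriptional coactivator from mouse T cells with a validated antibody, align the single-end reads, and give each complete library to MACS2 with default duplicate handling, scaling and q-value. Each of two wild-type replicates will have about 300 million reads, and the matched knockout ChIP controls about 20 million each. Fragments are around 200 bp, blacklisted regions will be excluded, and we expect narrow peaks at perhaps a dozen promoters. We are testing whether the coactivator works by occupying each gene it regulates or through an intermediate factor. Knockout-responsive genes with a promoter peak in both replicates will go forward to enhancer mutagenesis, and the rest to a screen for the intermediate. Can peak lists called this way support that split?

The split treats a missing peak as evidence, so let's see how strong a real site must be to get called. The knockout controls and blacklist deal with most false peaks, and 300 million reads sounds like plenty for sensitivity.

With 200 bp fragments over roughly two billion mappable bases, that gives a background pileup near 30. Default duplicate handling keeps one read per position per strand, so the pileup can't exceed about 400. That caps enrichment at around thirteenfold, which flattens strong peaks but wouldn't by itself erase them.

But then MACS2 scales the larger library down to the smaller one. Dividing by about fifteen turns our background into 2 and our ceiling into 27, and significance is calculated on those numbers. With only a dozen true peaks among some ten million windows, the default q-value demands a p-value of around one in ten million. Against a background of 2, that takes a pileup near 14, or sevenfold enrichment. Since duplicate removal is already discarding reads at that density, the true enrichment would need to be nearer tenfold. And wherever the sparse control happens to run high, the local background pushes the bar further towards the ceiling.

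Would a coactivator clear that? It might at its best sites, but it is crosslinked through other proteins, so three- to fivefold enrichment is quite plausible. Those promoters would be missed, and requiring both replicates would lose more borderline ones. You could even get the dozen peaks you expect while sending directly occupied genes into the screen for an intermediate.

Could we just scale up instead? That treats a couple of control reads as though they were thirty, so sampling noise can become confident peaks. Keeping duplicates lifts the ceiling but leaves the sevenfold threshold. The shortage is in the controls, and at matched depth the threshold would fall to roughly two- to threefold.

So I wouldn't split the genes on these lists. Sequence the knockouts to comparable usable depth, making more library if complexity runs out, and call again with the duplicate limit set to auto. Then send a gene to the intermediate screen only if its wild-type to knockout promoter ratio is tight enough to exclude modest enrichment, leaving the others without peaks unresolved.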